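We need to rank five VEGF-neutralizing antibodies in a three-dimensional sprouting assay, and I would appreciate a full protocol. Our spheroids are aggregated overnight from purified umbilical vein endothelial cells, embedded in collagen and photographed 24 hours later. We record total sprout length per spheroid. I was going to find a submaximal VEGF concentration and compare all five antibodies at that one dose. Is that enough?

Yes, one VEGF dose is appropriate. Parallel screens with and without growth factors are needed when pluripotent spheroids generate endothelial and mural cells together. Such cultures can make a full network unaided, so VEGF alters the route more than the yield, and there may be no half-maximal dose to find. Your spheroids contain only mature endothelial cells. They have no co-differentiating tissue building a network from within, and your readout is the sprouting that added VEGF stimulates.

1. Make uniform spheroids of about 500 cells each, using one cell lot within a narrow range of early passages.
2. Embed similar numbers in each gel. Keep the collagen lot, serum content and gel volume constant.
3. Test zero VEGF and twofold steps from about 1 to 64 ng/mL, counting the gel volume in the final concentration.
4. At 24 hours, measure about ten well-separated spheroids per gel and average them. Fit the dose response, and select a concentration giving roughly 50–80% of the maximal increase.
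5. Preincubate that fixed amount of VEGF with a dilution series of each antibody for 30–60 minutes, then add the mixtures to fresh gels.
6. Include no VEGF, VEGF alone and VEGF with an isotype control on every plate. The wells without VEGF establish background sprouting.
7. Measure coded images and calculate percent inhibition as 100 × (V − A)/(V − B). Here V is sprout length with VEGF alone, A is length with antibody and VEGF, and B is background length.
8. Fit an IC50 for each antibody in molar units, and repeat on at least three independent days. Use those runs to estimate uncertainty, because spheroids sharing a gel are not independent replicates.

Report the VEGF concentration with the ranking, since the amount of antibody needed depends on how much ligand it must neutralize.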